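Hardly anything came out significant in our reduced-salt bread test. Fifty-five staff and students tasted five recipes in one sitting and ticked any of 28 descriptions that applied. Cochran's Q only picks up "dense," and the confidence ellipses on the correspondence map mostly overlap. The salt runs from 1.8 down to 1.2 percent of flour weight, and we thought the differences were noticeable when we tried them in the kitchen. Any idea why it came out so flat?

Most likely, the differences were too subtle for a tick list. People tick "salty" or "bland" similarly across modest changes in intensity. Salt reductions of around 10 percent often go unnoticed in bread, though your extremes may well be distinguishable. Knowing the recipes probably magnified the differences in the kitchen, and five samples with 28 terms may have diluted attention.

Run a blind paired test of 1.8 against 1.2 percent, asking which is saltier. With 55 people, 35 correct is significant at the one-sided 5 percent level. Serve equally fresh, crustless pieces in balanced order, with water between.

If they can tell, test the intermediate recipes against the control and collect liking scores. Measure loaf volume too, because salt affects fermentation and gluten strength, which could explain "dense."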